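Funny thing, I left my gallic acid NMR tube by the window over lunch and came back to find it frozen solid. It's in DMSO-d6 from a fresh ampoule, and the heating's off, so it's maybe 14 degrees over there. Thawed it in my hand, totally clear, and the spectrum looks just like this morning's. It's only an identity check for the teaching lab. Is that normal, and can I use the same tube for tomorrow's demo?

Yes, that's completely normal, and you can use the same tube tomorrow. DMSO-d6 freezes at about 20 °C, so a 14 degree windowsill is easily cold enough. Solvent from a fresh ampoule freezes especially readily because it has picked up very little water to lower its freezing point. Freezing doesn't harm gallic acid, and your clear solution and unchanged spectrum show that all is well.

Keep it capped and upright overnight, away from sunlight. If it freezes again, thaw it in your hand as you did today, invert it a few times to even out the concentration, and wipe the outside before it goes into the magnet. Allow ten minutes or so before the demo, since any remaining crystals will spoil the shimming.

The water peak near 3.3 ppm may grow a little and the hydroxyl signals may broaden, but the aromatic singlet near 6.9 ppm will still be there for your identity check.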